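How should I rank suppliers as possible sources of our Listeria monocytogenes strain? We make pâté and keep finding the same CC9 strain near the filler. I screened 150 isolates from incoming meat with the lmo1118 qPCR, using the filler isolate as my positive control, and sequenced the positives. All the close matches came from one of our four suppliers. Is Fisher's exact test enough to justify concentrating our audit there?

Your counts need checking before any test. A supplier could be sending you the same clone without lmo1118, since that gene can be missing from isolates only a few alleles apart. Your selection would give that supplier zero matches while the filler control worked perfectly.

Go back to the negatives. If you can afford to sequence them all, do so. Otherwise, run assays for the other clonal complexes usual in your raw meat, in order of frequency, and set aside only those clearly identified. Define "clearly" on your own instrument, with known positives and negatives at comparable DNA input, placing the Ct limit just beyond the early group of true positives. A generous published limit can let a wrong-complex signal throw out a real match.

Everything left, including borderline calls, needs a species check and sequencing. Include a few of the isolates you set aside to verify them. Then rebuild the supplier table from genome-wide distances to the filler strain, showing unsequenced candidates as unresolved. Loss is rare in many collections, so your ranking may survive, but you cannot know yet.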